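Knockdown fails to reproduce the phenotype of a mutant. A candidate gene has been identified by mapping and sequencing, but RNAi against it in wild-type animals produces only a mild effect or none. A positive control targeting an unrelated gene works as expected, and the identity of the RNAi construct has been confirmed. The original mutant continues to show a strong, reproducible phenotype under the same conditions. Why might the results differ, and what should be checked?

Incomplete knockdown is likeliest, since a control against another gene says little about this target. The protein may be stable or act in a resistant tissue, such as worm neurons. Measure depletion by qPCR or, better, protein staining, then try longer exposure or a sensitized background (rrf-3 or neuronal SID-1 in worms, extra Dicer-2 in flies).

Alternatively, the allele may make an overactive or interfering protein, especially if it is missense. Check heterozygotes, though such alleles can be recessive and rescuable, as with a signal-regulated transcription factor stuck repressing. Apply the RNAi to the mutant too. Improvement suggests a harmful product, while worsening suggests partial loss of function. No change is inconclusive without verified depletion.

Finally, a linked mutation could be responsible. Test for rescue with the wild-type gene.

If doubt remains, make both a deletion and the exact mutation by CRISPR. An equally strong phenotype from both implicates weak RNAi, a stronger one from the recreated mutation an altered protein, and none from either the wrong variant.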